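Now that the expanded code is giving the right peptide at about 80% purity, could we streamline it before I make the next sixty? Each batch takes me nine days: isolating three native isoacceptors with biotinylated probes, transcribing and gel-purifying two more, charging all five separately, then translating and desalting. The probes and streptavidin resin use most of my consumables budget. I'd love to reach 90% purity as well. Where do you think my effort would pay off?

Your biggest saving is likely to come from replacing the three native tRNAs with transcripts and making everything in bulk. That removes the probes and resin, and most of the nine days becomes a one-off job. If your five split a codon family, it may improve purity too, because native tRNAs can invade the weaker transcripts' codons despite a mismatch. The gain depends on your set, so I'd spend one pilot round on it, in this order.

1. Identify the missing 20% by LC-MS of an existing batch. Substitutions suggest contaminating tRNAs or misreading (watch A-ending codons especially), truncations suggest too little charged tRNA, and oxidation or incomplete formylation needs a separate fix.

2. Swap all competing native tRNAs for transcripts together, since a remaining native one can make a good transcript look bad. Try the set with hyperaccurate S12 ribosomes too, as transcripts can still misread on ordinary ones. Those ribosomes alone are only a partial fix, because they reject third-position G:A mismatches but still admit C:A (anticodon base first). Compare yield and purity on your current peptide and two difficult ones from the sixty. Transcripts avoid co-purified isoacceptors, but some tRNAs need their modifications, notably E. coli isoleucine, glutamate and lysine tRNAs. Keep those native if necessary, overexpress them for better recovery, and reuse the probe resin.

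3. Transcribe enough for the whole series, typically 5 to 10 mL per tRNA. Try anion exchange in place of gels, keeping the gel wherever charging suffers.

4. Charge in bulk and store single-use dry pellets at minus 80 °C, dissolving them in 1 mM sodium acetate near pH 5 just before use. Natural amino acids can be charged during translation, provided their synthetases don't recognise any of your reassigned tRNAs. Otherwise, keep precharging and remove the enzyme with acidic phenol.

5. Translate in parallel and desalt on a C18 plate. Run eight to twelve first, with your current peptide as a reference, before committing the rest.

For any remaining errors, try doubling the tRNA at whichever codon gives the most, and compare 20, 40 and 60 minute translations, since errors can accumulate as precharged tRNAs run out. If that doesn't reach 90%, I'd stop optimising, because purity will vary with sequence anyway. For an initial screen, 80% is usually enough, and you can save HPLC for the peptides worth following up.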